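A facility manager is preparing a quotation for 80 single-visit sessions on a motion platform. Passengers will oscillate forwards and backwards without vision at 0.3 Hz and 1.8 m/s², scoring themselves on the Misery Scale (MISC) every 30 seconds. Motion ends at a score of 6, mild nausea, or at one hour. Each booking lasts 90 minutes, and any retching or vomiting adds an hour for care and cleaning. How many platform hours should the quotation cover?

The bookings take 120 hours. The extra allowance follows from how the ratings arise.

A passenger assigns ordered labels to a changing sensation. Nothing requires those labels to be equally spaced in time, and under sustained motion the passage from 6 to retching (9) or vomiting (10) can take less than one rating interval. Stopping at 6 therefore leaves substantial risk, and changes must be reported immediately.

It follows that the first decision is whether vomiting can be tolerated. If it cannot, stop on any score of at least 5, or 4 for greater caution, accepting that these limits are unvalidated.

Otherwise, let P be the chance of at least one episode over four sessions, for which a quarter is a reasonable working value. Let p be the average risk per session. P cannot exceed the sum of the four risks or fall below their average, so

P/4 ≤ p ≤ P.

This gives roughly 6–25%, a planning range that is itself uncertain. Expected episodes are Np, or about 5–20 for N = 80. Total time is therefore 125–140 hours. Quote 140, and base consent and supplies on the same upper figure.

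Forecasting cannot safely trim this allowance. Models with fast and slow accumulation pathways approach a plateau, whereas a passenger may plateau and then surge. Fitting MISC = a·t^b gives a slope of ab·t^(b−1), which grows with time t when b > 1. Such passengers are forecast worst, but no exponent justifies longer exposure.

For a steady rise, b is near 1 and the slope reduces to final MISC divided by duration. Shortened runs thus remain informative, although susceptibility fits need ratings up to at least 3.

Finally, P has a slender basis in young, susceptible riders, so check it locally. Records cut at 6 omit the episodes, so observe pilots after stopping, tally by person and session, and lower the limit if required. With no episodes in n people, solving (1 − p)^n = 0.05 still permits p ≈ 3/n.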